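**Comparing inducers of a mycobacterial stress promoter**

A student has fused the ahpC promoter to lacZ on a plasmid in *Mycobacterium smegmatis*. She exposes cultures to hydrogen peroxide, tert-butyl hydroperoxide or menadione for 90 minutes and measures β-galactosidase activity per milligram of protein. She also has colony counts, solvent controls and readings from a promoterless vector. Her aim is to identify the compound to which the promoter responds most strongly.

Activity ratios cannot settle this question alone. Oxidants can inactivate β-galactosidase and may hinder translation, so a harsh, powerful inducer can appear weaker than a gentle one. Her controls measure survival, solvent effects and background, leaving such losses undetected.

She should compare the compounds by quantitative RT-PCR, taking RNA and extract from the same flasks in at least three independent experiments. She measures ahpC, lacZ and a reference confirmed to be steady, including reactions without reverse transcriptase. With ΔCt = Ct(target) − Ct(reference) and near-perfect amplification, induction equals 2^(ΔCt control − ΔCt treated).

Two tests decide whether the enzyme readings are usable. First, she incubates extract from untreated reporter cells with each dose or solvent for 90 minutes, withholding reducing agents until the assay. Second, she treats cells carrying an unregulated fusion and looks for activity falling relative to lacZ mRNA. A dose passes only if neither test shows loss beyond replicate scatter. Evidence on which doses spare the enzyme is thin, so each needs testing. She reports both measurements and follows the mRNA wherever they disagree.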